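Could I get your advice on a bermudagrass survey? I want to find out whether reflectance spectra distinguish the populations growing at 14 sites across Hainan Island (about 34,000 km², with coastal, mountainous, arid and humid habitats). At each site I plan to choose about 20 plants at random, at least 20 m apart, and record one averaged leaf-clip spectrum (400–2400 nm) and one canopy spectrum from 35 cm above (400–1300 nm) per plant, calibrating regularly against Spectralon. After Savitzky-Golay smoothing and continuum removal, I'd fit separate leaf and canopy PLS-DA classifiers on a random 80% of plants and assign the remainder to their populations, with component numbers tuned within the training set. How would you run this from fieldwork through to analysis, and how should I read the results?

It helps to follow the light from plant to classifier. Bermudagrass blades are only a few millimetres wide, so light in a leaf clip can miss them and strike the backing. Gaps could rival population differences, but are avoidable: lay fresh blades of similar age edge to edge over black backing and measure immediately, before they lose water. At 35 cm, a 25° optic sees a circle about 15 cm across, so bare soil could identify a site in sparse turf. Centre on closed cover and photograph each footprint.

Spectralon corrects for incoming light, but not fully for sun angle, which could become a site label if each site gets one visit. Working under clear skies near noon within one short season should limit this. Continuum removal then discards overall brightness while retaining pigment and water absorption shapes, so both inherited and environmental differences reach the classifier.

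Could neighbouring plants leak information across the split? They would need to be near-duplicates, such as pieces of one clone or patch. At 20 m apart, that should be occasional, and the resemblance shared across a whole site is what you want to detect. A random split therefore suits your question.

I would run it as planned, with those measurement precautions. Trim noisy bands, fix the preprocessing beforehand, and stratify the split by site, using the same plants for both classifiers. Each split leaves only four test plants per site, so repeat it with tuning nested inside, and report balanced accuracy and confusion matrices against chance of about 7%. Accuracy well above that means these populations are spectrally distinguishable as they grow at these sites, with leaf spectra giving the cleaner evidence about the plants themselves. Attributing the differences to genetics would require a common garden.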